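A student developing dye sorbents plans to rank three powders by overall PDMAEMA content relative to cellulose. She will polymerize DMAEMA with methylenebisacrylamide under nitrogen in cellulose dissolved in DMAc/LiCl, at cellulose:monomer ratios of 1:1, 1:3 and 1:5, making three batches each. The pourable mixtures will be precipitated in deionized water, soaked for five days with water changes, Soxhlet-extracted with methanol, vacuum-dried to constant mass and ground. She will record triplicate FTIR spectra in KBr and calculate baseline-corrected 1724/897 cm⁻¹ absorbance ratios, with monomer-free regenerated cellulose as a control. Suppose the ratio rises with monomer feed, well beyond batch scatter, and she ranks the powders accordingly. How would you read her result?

The ratio compares the ester carbonyl of PDMAEMA with a band associated with the β-linked sugar units of cellulose, so it should track composition if both bands represent the intended material. Leftover monomer could inflate the carbonyl signal, but five days of washing, methanol extraction and vacuum drying make substantial carryover unlikely. Residual DMAc, absorbed water and the bisacrylamide crosslinker absorb mainly between roughly 1620 and 1670 cm⁻¹, away from the ester peak. The monomer-free control would reveal carbonyls introduced by dissolving and regenerating the cellulose.

The reference band deserves more thought, because its intensity depends on crystal form and order. That would matter if native fibres were compared with regenerated material. Here, however, every sample is dissolved and precipitated by the same route. The polymer may still hinder cellulose ordering, but greater disorder tends to strengthen the 897 cm⁻¹ band, which would compress the observed rise instead of creating it. That band also becomes weak at high polymer loading, although separation well beyond batch scatter suggests it remains measurable.

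Crosslinked PDMAEMA can survive extraction without being bonded to cellulose. This would undermine a claim about grafting efficiency, but she is ranking overall content, to which trapped polymer properly contributes. Surface enrichment is similarly unimportant, since transmission through ground powder in KBr samples the bulk, and taking a ratio largely cancels differences in pellet loading. Extensive ester hydrolysis during soaking is unlikely because the polymer is much more resistant than its monomer.

Her ranking can be accepted as it stands, with good confidence that higher monomer feed left more PDMAEMA relative to cellulose. The ratios are not absolute mass fractions or measures of dye capacity, but she claims neither, and the risk that an artefact produced the order is low.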